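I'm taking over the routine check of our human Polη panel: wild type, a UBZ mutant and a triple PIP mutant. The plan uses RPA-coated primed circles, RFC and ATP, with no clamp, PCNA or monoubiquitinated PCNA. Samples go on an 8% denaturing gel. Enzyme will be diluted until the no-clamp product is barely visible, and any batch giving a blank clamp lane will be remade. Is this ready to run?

The whole design leaves room for change in only one direction. It assumes that an added partner either helps or does nothing. But a partner that occupies the substrate can hold back an enzyme that has lost the means to work with it, and a baseline at the detection limit can't measure that.

The triple mutant is where this will bite. Loaded PCNA probably makes its primer end harder to get at, so a faint baseline could become two blank clamp lanes. I'd remake a good batch, and then get the same result from its replacement.

I need to change the plan. Polη with no PIP boxes is inhibited by both clamps, and its intact UBZ gives no stimulation without at least one box. I'll start at 1 nM enzyme for 10 minutes at 30°C, and adjust until the no-clamp signal is comfortably measurable but unsaturated. That lane, against the reference, will be my test of catalytic activity. For clamp-to-no-clamp ratios, I'll expect values above one for wild type and below one for the triple mutant, and I'll write that decrease into the pass rule.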